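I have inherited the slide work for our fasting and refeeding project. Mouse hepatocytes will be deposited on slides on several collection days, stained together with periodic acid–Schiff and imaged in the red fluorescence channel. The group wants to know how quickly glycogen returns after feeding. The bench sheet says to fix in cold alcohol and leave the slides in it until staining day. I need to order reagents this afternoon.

The brightness of a periodic acid–Schiff image depends on how the polysaccharide was preserved as well as on how much the cell made. So I should ask whether alcohol suits this particular polysaccharide.

It would be a poor choice for amylopectin in Toxoplasma cysts. Those granules do not dissolve in water, and fixing and keeping them in methanol at −20 °C lowers their fluorescence, although trends remain. For them I would use 4% paraformaldehyde for 30 minutes, followed by phosphate-buffered saline at 4 °C.

My cells store glycogen, however, which can leach into water. Days in buffer could wash away some of what I am trying to measure. The usual reason for choosing alcohol applies here, and I will follow the bench sheet.

I will order the alcohol, fix each collection promptly and keep the slides submerged. They will all go through one staining run, along with an enzyme-digested slide to confirm that the signal is glycogen. Then I will image at a single exposure that avoids saturation and compare fluorescence across refeeding times.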